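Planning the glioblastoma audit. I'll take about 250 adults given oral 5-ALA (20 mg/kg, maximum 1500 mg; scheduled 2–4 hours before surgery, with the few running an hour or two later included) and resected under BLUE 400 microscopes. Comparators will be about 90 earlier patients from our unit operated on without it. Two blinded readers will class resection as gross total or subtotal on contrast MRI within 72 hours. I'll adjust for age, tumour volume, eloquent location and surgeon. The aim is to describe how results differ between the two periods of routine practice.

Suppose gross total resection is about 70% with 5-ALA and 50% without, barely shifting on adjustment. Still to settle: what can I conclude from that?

If this audit ended up misleading despite blinded reading and stable adjustment, the likeliest hidden step would be attributing the whole difference to 5-ALA. Treatment coincides with calendar time, so improvements in navigation, mapping or surgical experience travel with it, and adjusting for surgeon does not remove a surgeon's own learning. Such changes could plausibly explain part of a 20-point gap. They would undermine a causal claim, but the stated aim is to describe two periods of practice, and they belong to that description.

Dosing delay is another step the MRI readers cannot see. Weak fluorescence could leave tumour behind, but protoporphyrin IX accumulates over hours and remains useful well beyond the scheduled window, with a broad peak at roughly six to eight hours. Starting an hour or two late should therefore cost little. Even if a tenth of patients lost the entire apparent benefit, the overall rate would fall by only about two points. Those patients are also part of routine practice and should stay in.

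The supported conclusion is that gross total resection was about 20 percentage points more frequent in the 5-ALA period, 70% against 50%, with a rough unadjusted 95% confidence interval of 8 to 32 points and a risk ratio of about 1.4. Differences in age, tumour volume, eloquent location and surgeon do not appear to explain it. This is consistent with a benefit from fluorescence guidance, although it does not isolate the drug's contribution or establish better survival or neurological outcome.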